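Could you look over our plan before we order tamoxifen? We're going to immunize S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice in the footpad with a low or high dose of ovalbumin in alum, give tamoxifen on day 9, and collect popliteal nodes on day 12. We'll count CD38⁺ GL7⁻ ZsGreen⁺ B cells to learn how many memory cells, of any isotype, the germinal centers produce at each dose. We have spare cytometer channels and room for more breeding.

First establish what you would be counting. This driver labels activated B cells as well as germinal center (GC) cells. On your schedule, up to about half of labeled memory can show little recent division, unlike GC cells, and may never have passed through a GC. Later tamoxifen leaves a similar mix, and a longer wait before harvest only reduces it. Results differ between labs, so check both dose groups.

1. Add IgD, IgM, CD80 and PD-L2 to the panel. Set background with no-tamoxifen and alum-only mice.
2. If labeled memory is mostly switched or CD80⁺ PD-L2⁺, and labeled activated cells (CD38⁺ GL7⁺ IgD⁺) are rare, your plan probably suffices.
3. Otherwise, sequence the antibody genes of labeled IgD⁺ memory. Widespread, substantial mutation supports using the label alone, whereas many near-germline sequences suggest a mixture. If you skip these checks, assume a mixture.

To separate a mixture, add a division reporter.

4. Breed in Vav-tTA and tetO-H2B-mCherry, so that cells dilute mCherry as they divide under doxycycline.
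5. On day 6, inject 2 mg doxycycline intraperitoneally, then provide 1 g/L in drinking water with 5% sucrose for six days.
6. Give 12 mg tamoxifen orally on day 9 and harvest on day 12.
7. Gate CD38⁺ GL7⁻ ZsGreen⁺ B cells. Use follicular cells to define mCherry-high and GC cells to define mCherry-low, which means at least four divisions.
8. Count the low cells and describe them as predominantly GC-derived, since some activated cells are also low.

Leave isotype and ovalbumin-bait gates out of this count. Selecting switched cells discards about half of the highly divided memory, and bait can miss most memory while enriching the little-divided cells.

If you find a mixture and the breeding would take too long, try counting labeled IgM⁻ IgD⁻ memory first, and report the effect of dose on switched memory only.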